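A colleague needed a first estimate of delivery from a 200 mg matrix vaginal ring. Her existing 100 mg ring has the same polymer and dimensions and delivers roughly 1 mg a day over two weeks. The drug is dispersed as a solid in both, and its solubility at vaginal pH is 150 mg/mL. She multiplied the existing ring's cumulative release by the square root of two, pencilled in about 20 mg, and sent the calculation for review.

Her estimate is reasonable. The question for a reviewer is whether the matrix controls release during wear. That assumption can fail with a poorly soluble drug, because the 0.5–0.75 mL of vaginal fluid may saturate. Removal of dissolved drug then sets the pace, and raising the loading achieves little.

Here the solubility is 150 mg/mL. Even half a millilitre could dissolve 75 mg, several times what the new ring should release in the entire fortnight, without counting any absorption. The fluid will stay far from saturation, so there is no reason to build a ceiling into the prediction or to fit separate slowing factors for the two loadings.

She should keep the usual relation, Q2 = Q1 × √(L2/L1), where Q is cumulative release at a given time and L is loading. This gives 14 × √2, or about 20 mg. That is only a tenth of the new ring's content, so depletion does not interfere. She can make the batch and check the expected 1.4-fold increase in her routine release test.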